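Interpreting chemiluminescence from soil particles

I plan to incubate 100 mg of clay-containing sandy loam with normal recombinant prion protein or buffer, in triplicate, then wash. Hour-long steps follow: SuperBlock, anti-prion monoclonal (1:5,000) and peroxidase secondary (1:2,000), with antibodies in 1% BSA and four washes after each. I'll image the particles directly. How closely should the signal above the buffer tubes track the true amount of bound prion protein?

Clay adsorbs proteins readily, so the first concern is that the antibodies will stick to the soil itself. SuperBlock, BSA and repeated washing should reduce this, and the buffer tubes share the remaining sticking and any peroxidase-like activity of the soil. Subtraction should therefore remove most of the background, provided it does not dwarf the specific signal.

Subtraction cannot restore signal that was lost, however. Some adsorbed prion protein will have its epitope against a mineral surface or inside an aggregate, and the particles will absorb and scatter light, especially from deep in the pellet. With the same soil, mass and imaging geometry, these losses should be roughly proportional, preserving the order of samples until the antibody, substrate or camera becomes limiting. Their size is unknown, so converting light to mass would need standards on this soil with independently measured binding.

Expect the net signal to be a useful semi-quantitative measure, showing that protein has bound and rising with the amount, without giving the absolute quantity or reliably resolving small differences.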